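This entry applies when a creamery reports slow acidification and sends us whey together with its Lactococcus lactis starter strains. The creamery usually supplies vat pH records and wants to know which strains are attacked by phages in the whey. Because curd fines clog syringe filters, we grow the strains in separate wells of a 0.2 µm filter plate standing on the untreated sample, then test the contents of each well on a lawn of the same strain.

**Above all, close every loaded well with adhesive PCR film.** Standing on whey does not keep a loosely lidded well full. Liquid loss depresses broth titres and can leave soft agar with no recoverable phage, making a vulnerable starter look safe. Phages enter sealed wells without wicking, and enrichment does not require vents.

1. Take off the underdrain so that the membranes can contact the whey.
2. Seed each strain in medium with 1 mM CaCl2, which many phages need. Use about 10^5 CFU/mL for fast growers and more for slow ones. Prepare both broth and 0.5% agar wells, since some phages yield better in agar.
3. Note the volumes, then rub the film down around each rim without pressing on the membranes. Avoid unvalidated breathable film, which permits evaporation and drainage.
4. Stand the plate on the whey in a tray, close the lid and wrap the joint with Parafilm to retain moisture.
5. Incubate with gentle shaking under conditions that suit the starter. Overnight at 30 °C is a reasonable first choice.
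6. Inspect the volumes again. If a well has shrunk, correct the seal and repeat before reporting it as negative.
7. Stir 100 µL of phage buffer into each agar well to release phages. Move all enrichments to a new filter plate with its underdrain attached, and spin into a collection plate at 2,000 × g for 10 minutes to remove cells. Assay for plaques.

Validate the setup before its first use, because evidence on covers is limited and comes from outside dairy work, and the route of liquid loss is unsettled. Spike the reservoir with a known phage at 10^6 PFU/mL and divide each final well titre by the reservoir titre. A value near one without host confirms passage, while a value far above one with host confirms amplification. Repeat this check if you omit shaking or a strain grows poorly under film.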